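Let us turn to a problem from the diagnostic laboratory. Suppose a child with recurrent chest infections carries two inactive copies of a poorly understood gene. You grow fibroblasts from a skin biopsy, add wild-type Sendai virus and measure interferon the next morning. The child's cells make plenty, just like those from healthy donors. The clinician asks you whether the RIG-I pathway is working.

A quick yes could send the clinician away from the right gene. Cells missing a partial contributor can still answer wild-type Sendai with normal interferon. We know that from only one adaptor in mouse cells, so test it in your patient's.

Above all, change the challenge. Run established Sendai strains lacking antagonist C or V beside the original, and try Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Look at NF-κB and IRF7 too, because either can falter while IRF3 works. If a response is weak, restore the gene and see whether it recovers.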